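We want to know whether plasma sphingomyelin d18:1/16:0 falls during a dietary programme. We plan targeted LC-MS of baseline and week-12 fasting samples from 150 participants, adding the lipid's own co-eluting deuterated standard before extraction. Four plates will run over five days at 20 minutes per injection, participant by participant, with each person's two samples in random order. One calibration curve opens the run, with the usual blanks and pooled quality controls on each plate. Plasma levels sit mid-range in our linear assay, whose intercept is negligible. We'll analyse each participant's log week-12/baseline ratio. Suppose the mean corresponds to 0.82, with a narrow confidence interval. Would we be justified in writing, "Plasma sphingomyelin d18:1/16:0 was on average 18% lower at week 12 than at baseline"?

The claim rests on a within-person ratio, so my concern is anything that could shift week-12 measurements relative to baseline. The 300 injections take 100 hours, and sensitivity may well drift after the single calibration. However, each pair runs about 20 minutes apart, and random order turns any remaining drift into noise. With a linear response and negligible intercept, the calibration slope cancels from the ratio, as does any proportional plate effect shared by the pair. Extra curves would add nothing here.

A dietary programme could also change the plasma matrix, for example by lowering triglycerides, so that recovery or ion suppression differs between visits. Randomisation would not fix that, but the lipid's own co-eluting standard, added before extraction, experiences the same losses and suppression. Mid-range concentrations also keep an 18% fall clear of the assay's limits.

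Isotopic overlap from the sphingomyelin with one more double bond is possible, but only about a tenth of that much less abundant species' signal could contribute, even without chromatographic separation. That is too little to explain the change.

Baseline samples will have been stored about twelve weeks longer. This lipid has no ester-linked or polyunsaturated fatty acid and should be stable in frozen plasma, while any degradation would lower baseline and hide a fall.

That leaves the wording. Back-transforming the mean log ratio gives a geometric mean ratio, and 0.82 is properly described as 18% lower on average when the methods state that analysis. The sentence compares two time points without claiming that the diet caused the difference, so it needs no control group.

The plan can proceed unchanged, and that result would justify the sentence as written, reported with its confidence interval.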